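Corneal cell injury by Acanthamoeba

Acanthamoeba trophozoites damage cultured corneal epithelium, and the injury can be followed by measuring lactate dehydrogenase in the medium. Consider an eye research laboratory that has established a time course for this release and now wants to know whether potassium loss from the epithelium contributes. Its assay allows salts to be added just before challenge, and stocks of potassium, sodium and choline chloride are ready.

Titrate the control salts as fully as KCl, doubling from about 1.5 to 50 mM added. Sodium and choline chloride can themselves prevent much amoebic killing, so comparing only the highest dose may conceal a potassium preference. Subtract salt-matched background release and fit each curve for its half-inhibitory concentration. A reliably lower value for KCl than for both controls supports selectivity, provided potassium sulfate, used at half the molarity, behaves similarly per potassium ion. Evidence from one amoeba may not transfer to Acanthamoeba, and these curves will show whether its controls protect.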